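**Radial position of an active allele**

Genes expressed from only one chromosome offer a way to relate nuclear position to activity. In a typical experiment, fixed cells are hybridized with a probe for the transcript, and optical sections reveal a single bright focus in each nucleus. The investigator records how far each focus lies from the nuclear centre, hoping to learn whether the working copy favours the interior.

These distances describe the transcript alone, because RNA can accumulate away from both alleles while looking just like a transcription site. How widespread this is remains uncertain, so test each transcript in each tissue. Preserve the RNA signal by tyramide deposition, denature, and detect the locus by DNA FISH in a second colour. Measure each focus's 3D separation from the nearer allele against a cutoff based on resolution, such as 1 µm. Where foci consistently pass, take positions from the adjoining DNA signal. Where many fail, the transcript cannot identify the active allele.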